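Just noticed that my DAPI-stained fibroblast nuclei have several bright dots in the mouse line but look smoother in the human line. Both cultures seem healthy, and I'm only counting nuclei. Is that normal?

Yes, that's completely normal. The bright dots in mouse nuclei are chromocentres, which are clusters of tightly packed, AT-rich satellite DNA that DAPI stains strongly. Human cells don't form such prominent clusters, so their nuclei look smoother.

The dots only matter for counting if your software splits one mouse nucleus into several objects. If it does, apply a Gaussian blur with a sigma of about 2 pixels before thresholding, fill holes, and set a minimum area well above the dot size. Use watershed only if nuclei are touching, or try StarDist for crowded fields.

Set the exposure so that the whole nucleus stands out from the background, and check the outlines on a few images from each line before running the batch.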